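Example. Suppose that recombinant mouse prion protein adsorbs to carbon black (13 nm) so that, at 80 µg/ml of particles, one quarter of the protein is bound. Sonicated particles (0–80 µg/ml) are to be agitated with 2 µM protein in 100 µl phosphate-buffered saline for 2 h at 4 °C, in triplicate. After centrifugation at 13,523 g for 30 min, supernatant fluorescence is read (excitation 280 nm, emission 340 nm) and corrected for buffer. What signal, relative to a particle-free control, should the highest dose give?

Carbon black absorbs strongly at both 280 and 340 nm, so any left in the supernatant would dim the fluorescence and be counted as bound protein. The question is whether enough could survive the spin.

Isolated 13 nm spheres would sediment poorly, but that figure describes the primary particles. In carbon black these are fused into aggregates, typically around 100 nm across, which sonication does not break apart and which tend to clump further in saline. At 13,523 g, such an aggregate would travel roughly a few centimetres in 30 minutes, even allowing for its open structure, whereas 100 µl of liquid is only several millimetres deep. The particles will therefore pellet with their bound protein, leaving too little carbon to imitate a 25% loss.

The supernatant retains three quarters of the original 2 µM protein, or 1.5 µM. At these low concentrations, tryptophan fluorescence is essentially proportional to concentration. **The highest dose should give about 75% of the buffer-corrected signal of the particle-free control.**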